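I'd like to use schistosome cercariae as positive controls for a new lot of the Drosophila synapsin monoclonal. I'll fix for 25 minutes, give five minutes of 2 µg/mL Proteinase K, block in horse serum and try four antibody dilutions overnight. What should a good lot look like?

Your test assumes that the material being recognized outlasts an enzyme aimed at something else. Exposed proteins often don't, and the wrong thing gets blamed. Heart tissue harvested with protease in serum-free culture can seem exhausted, probably because the dish has lost its adhesive coating.

Here the epitope is at risk and the antibody would take the blame. Even a good lot may look weak at every dilution, because Proteinase K impairs cercarial synapsin staining, probably by digesting that epitope. Tubulin-stained flame cells wouldn't warn you, as they stay bright when nerves fade.

Skip the enzyme. Fix for 2 hours in 4% formaldehyde, then permeabilize for 20 minutes in 1% SDS in PBS. A good lot should then reveal the cephalic neuropil, the head's cords and commissures, and two tail cords.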